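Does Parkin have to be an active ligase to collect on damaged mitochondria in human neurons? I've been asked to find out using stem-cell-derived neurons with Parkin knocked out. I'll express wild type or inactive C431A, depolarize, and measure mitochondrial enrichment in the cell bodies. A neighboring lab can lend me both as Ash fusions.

Those fusions could hide the answer. In Parkin-free HeLa cells after 3 hours of valinomycin, oligomeric Ash or dimeric GST lets C431A accumulate through phospho-ubiquitin binding, skipping the usual need to deposit more ubiquitin. That hasn't been established in neurons, but I couldn't trust a mutant that looked normal. HA alone and EGFP leave the defect showing in HeLa cells. I'll make the EGFP pair and compare them at similar expression, starting with 10 μM valinomycin for 3 hours against DMSO.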